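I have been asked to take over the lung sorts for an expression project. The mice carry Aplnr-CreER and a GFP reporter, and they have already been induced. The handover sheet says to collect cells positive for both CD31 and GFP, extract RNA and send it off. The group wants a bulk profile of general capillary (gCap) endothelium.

What else will be green? Most cells will be gCap, but around 4% in tissue belong to arteries and veins, some of them large. I cannot turn that into a purity figure, since images may miss the tiniest vessels and nobody has measured the sorted mixture. Nor can Gpihbp1 reassure me, given that labeled venules express it. I will write "gCap-enriched" in the records. If our conclusions could hinge on those other vessels, I will try CD157⁻ Kit-high gating and trust it only once independent markers, including Slc6a2 and Gja5, drop.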